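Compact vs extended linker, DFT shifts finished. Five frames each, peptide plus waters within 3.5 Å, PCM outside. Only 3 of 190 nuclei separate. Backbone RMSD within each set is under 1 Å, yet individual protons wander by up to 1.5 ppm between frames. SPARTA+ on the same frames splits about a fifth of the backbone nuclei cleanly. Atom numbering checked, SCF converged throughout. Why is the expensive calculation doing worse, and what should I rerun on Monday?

Most likely it's the explicit waters. Each frame freezes a different arrangement, and five frames can't average out that noise. DFT responds to every water contact, bond length and side chain position, which backbone RMSD misses. SPARTA+ ignores explicit water and is trained on averaged experimental shifts, so it is smoother, though its separation isn't necessarily right.

On Monday, rerun those ten frames with the waters deleted and PCM alone. This doesn't help in every system, so compare the scatter before and after:

- If it collapses, keep PCM alone. Amide proton shifts will come out too low, but a constant offset cancels between states, whereas scatter doesn't. Be cautious with amides that swap a water hydrogen bond for an internal one, since their error may not cancel.
- If carbons and aliphatic protons still wander, relax bonds and angles with torsions fixed inside the frozen water shell, then delete the waters.

Screen every nucleus, since atom type is a poor guide to which will separate, and expect most not to.

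If it's still noisy, or you need waters for absolute amide shifts, queue 50 well-spaced frames per state, across independent runs, extending to 100 if needed. Keep any waters whole, and try a 5 Å shell on two frames to check convergence. With a 0.5 ppm standard deviation, 50 frames cuts the standard error of the difference from 0.32 to 0.10 ppm, so you can compare means even where ranges overlap.

If that's too expensive, run SPARTA+ over both full ensembles, which may be all you need, and keep DFT for capped linker fragments.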